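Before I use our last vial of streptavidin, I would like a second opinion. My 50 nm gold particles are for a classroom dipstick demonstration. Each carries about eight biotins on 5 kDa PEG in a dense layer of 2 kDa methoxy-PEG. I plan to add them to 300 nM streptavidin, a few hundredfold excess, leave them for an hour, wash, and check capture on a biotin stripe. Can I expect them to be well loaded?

Yes, go ahead as planned. Excess protein can leave particles empty when a few ligands sit on chains the same length as a dense surrounding brush, which hides them and greatly slows binding. Your 5 kDa tethers reach well beyond the 2 kDa layer, so that cause is absent, and an hour at 300 nM should fill most available sites.

Add the gold slowly to the stirred protein, wash away free streptavidin, and run your stripe check alongside a blocked control. You have no reason to redesign the coating or spend extra protein.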